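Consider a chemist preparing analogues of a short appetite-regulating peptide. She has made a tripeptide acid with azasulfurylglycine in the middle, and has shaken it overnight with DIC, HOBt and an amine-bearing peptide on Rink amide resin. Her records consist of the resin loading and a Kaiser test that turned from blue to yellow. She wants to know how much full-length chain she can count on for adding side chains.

Possibly very little. Yellow beads show only that amines were consumed. This fragment can split upon activation and deliver mainly its N-terminal residue, consuming amines equally well. Fragments substituted on the sulfonyl-bound hydrazide nitrogen couple intact, which suggests, without proving, that deprotonation there is responsible.

That nitrogen therefore needs a substituent, and later alkylation requires a removable one, hence Fmoc. The N-terminus must then withstand piperidine, hence Alloc.

So treat the Alloc tripeptide tert-butyl ester with Fmoc-OSu and sodium carbonate, free the acid with TFA, and couple with DIC/HOBt. Confirm by LC-MS, cap, remove Fmoc, and alkylate.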